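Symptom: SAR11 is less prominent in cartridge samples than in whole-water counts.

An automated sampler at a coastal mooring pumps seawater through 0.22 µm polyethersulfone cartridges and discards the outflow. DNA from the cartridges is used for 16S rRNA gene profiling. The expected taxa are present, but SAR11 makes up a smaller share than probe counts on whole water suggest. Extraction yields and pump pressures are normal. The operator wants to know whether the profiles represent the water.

Likely cause: Some of the community leaves in the outflow. Expect about a tenth of coastal prokaryotes to pass, or roughly 9-15% with this material. The loss is selective, favouring small cells such as Pelagibacterales (SAR11), small Actinobacteriota and Marine Group II archaea. Sequencing the cartridge more deeply cannot recover them.

Action:

1. Save outflow from a run at the usual volume.
2. Count it and the intake water by flow cytometry, with a threshold that captures dim cells. Divide the outflow count by the intake count to obtain the fraction lost. Do not use outflow as a blank.
3. Collect the outflow's cells on a 0.1 µm filter and sequence them alongside the cartridge. A few will pass even this filter.
4. Compare the profiles, weighting each by its share of cells.

Interpretation: Most abundant taxa occur in both fractions, so relative abundances suffer more than the taxon list. Passage may explain only part of the gap, as primer bias also matters. The default range has limited support, so check each water batch.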